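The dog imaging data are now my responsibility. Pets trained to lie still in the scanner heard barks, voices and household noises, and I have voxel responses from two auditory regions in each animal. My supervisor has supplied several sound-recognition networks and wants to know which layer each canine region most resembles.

I should assign layers with both cross-validated ridge regression and representational similarity analysis. Ridge can ignore features that dogs don't encode, while unweighted similarity penalizes them, so each could reliably favor a different layer. Bootstrapping animals would never show that.

I'll correlate relative depths between metrics across network-region pairs, then between halves of the dogs within each metric. If the halves agree much better, the assignment depends on the metric. I can't assume the gap seen in humans applies here. I'll report whatever survives both analyses, even if that is only which region maps deeper.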